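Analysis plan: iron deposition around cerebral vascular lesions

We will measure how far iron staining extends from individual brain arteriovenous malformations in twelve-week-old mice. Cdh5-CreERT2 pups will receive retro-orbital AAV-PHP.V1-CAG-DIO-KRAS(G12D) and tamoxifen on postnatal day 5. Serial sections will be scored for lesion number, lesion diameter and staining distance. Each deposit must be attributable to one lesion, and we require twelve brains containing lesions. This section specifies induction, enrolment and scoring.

The dose will be derived from a target of two lesions per brain. Taking the mean count as roughly dose/(1.6×10⁷ genome copies, GC), we will start at 3×10⁷ GC per pup, with 100 µg subcutaneous tamoxifen in the same session. Gene-delivery doses aim for widespread transduction, whereas a malformation needs only a rare initiating event. Even 1×10⁹ GC would be expected to produce nearly sixty lesions, obscuring the source of each deposit and reducing survival.

Because this conversion rests on little evidence and titres vary, we will first test our lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC, recording counts and twelve-week survival.

Assuming Poisson counts, about 85% of brains will contain a lesion. With survival provisionally set at 80%, enrolment is 12/(0.80 × 0.85), or eighteen Cre-positive pups, plus a margin. Cre-positive controls will receive empty vector and tamoxifen.

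Sectioning will cover the entire brain, since lesions may span only 300–500 µm. Lesion-free brains and deaths will be reported separately.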